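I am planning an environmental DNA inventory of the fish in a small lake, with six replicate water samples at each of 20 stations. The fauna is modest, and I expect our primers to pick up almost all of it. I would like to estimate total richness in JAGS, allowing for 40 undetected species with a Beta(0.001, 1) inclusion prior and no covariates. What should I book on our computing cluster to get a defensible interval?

Book an extra chain before you book extra hours. With simulated communities, that JAGS setup often produces richness R-hats beyond 1.5, even infinite ones, when detection is nearly complete and the unseen species all start switched off. Sparse surveys escape such extremes. The trouble can outlast 200,000 samples per chain with the final 50,000 retained, and whether retaining more would help is an open question. Your water samples could put you in the same position.

Set the 40 inclusion indicators to 0 in three chains and to 1 in another, and discard equal burn-ins. Should richness R-hat remain above 1.1, plot the chains individually and count how often each visits each species total. Diagnose the community-level occupancy and detection parameters separately. Their convergence narrows the trouble down but does not repair it.

You can publish the distribution and its R-hat when those parameters converge and all four chains hug the detected count, apart from short departures. If the chains linger at different totals or reflect their starts, describe that behaviour and give the detected fish list without a richness interval.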